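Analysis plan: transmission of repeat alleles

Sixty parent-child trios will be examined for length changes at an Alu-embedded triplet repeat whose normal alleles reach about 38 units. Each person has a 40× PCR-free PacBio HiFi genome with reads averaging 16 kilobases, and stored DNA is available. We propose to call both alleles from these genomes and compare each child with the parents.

We will genotype the existing genomes as proposed. Such repeats need new amplicon sequencing when the available reads are short, so that few cross the longer alleles and anchor reliably. Our 16-kilobase reads cross the entire Alu into unique sequence, giving nearly 20 spanning reads per allele regardless of triplet count. We will run TRGT with fixed boundaries on uniformly processed data, apply routine coverage filters and phase with flanking SNPs. As usual, candidate mutations will be reviewed in individual reads and confirmed by independent sizing.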